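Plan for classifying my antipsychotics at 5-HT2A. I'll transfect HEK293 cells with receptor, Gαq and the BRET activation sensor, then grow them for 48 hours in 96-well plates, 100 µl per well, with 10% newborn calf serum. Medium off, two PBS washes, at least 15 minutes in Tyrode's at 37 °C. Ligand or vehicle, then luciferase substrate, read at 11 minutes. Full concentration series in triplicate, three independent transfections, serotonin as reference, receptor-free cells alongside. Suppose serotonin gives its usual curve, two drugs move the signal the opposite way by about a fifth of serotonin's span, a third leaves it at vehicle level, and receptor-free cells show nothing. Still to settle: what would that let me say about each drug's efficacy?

A signal below vehicle indicates inverse agonism only if the vehicle signal reflects agonist-independent activity. Calf serum contains serotonin, and carryover would not cancel on subtraction, because it would act in vehicle wells but be displaced in antagonist wells. Receptor-free cells would not reveal this, although they do exclude optical interference and receptor-independent effects.

To explain the decrease, residual serotonin would have to supply about a sixth of full activation, requiring roughly a fifth of its EC50, perhaps 0.2 to 2 nM. As a rough estimate, medium containing 100 nM, with 5 to 10 µl left at each of three exchanges, would leave 0.01 to 0.1 nM. Breakdown during culture would lower that further, while richer serum or cellular retention could raise it. Carryover is thus probably too small. The third drug offers a more direct check, since any silent antagonist occupying the receptor should also lower a serotonin-driven baseline. A flat curve under that explanation would require partial agonism that happened to match the residual stimulation.

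That argument depends on the third drug actually binding, since an inactive compound also gives a flat line. Failure to bind is unlikely for an antipsychotic with established 5-HT2A affinity tested well above its Ki, and a rightward shift of the serotonin curve would confirm occupancy in these cells.

The two drugs can reasonably be classed as inverse agonists for Gαq activation, with efficacies of about −20% of serotonin's span. They cannot be called full inverse agonists, because total constitutive activity is unknown. The third has no detectable efficacy and, given occupancy, is a neutral antagonist in this assay. Its blocking the decrease caused by the other two would strengthen both assignments. These labels apply to this pathway and expression level, and the magnitudes need not carry over to native tissue.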